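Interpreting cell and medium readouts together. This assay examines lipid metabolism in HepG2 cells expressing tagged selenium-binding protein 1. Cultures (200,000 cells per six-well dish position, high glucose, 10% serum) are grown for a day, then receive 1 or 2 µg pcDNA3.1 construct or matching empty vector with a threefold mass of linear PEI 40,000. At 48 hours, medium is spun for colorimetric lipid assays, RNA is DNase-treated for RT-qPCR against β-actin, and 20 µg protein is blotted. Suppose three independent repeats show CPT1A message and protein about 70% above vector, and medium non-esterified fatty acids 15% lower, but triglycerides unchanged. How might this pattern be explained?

I start with what connects the readouts. CPT1A controls entry of long-chain fatty acids into mitochondria, so more of it could increase oxidation and draw fatty acids from the medium. Message and protein agree despite different normalisation, which makes a shifting β-actin reference an unlikely explanation, and the matched vector accounts for DNA and PEI exposure.

Could the medium difference simply reflect cell number? If cells consume only a small share of the fatty acids, a further 15% fall would require many more cells. If they consume half, roughly 15 to 25% more cells could suffice. I would check total protein yield per well, but nothing here suggests such a growth advantage, and it would not readily explain 70% more CPT1A at equal loading.

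I also wonder whether unchanged triglycerides contradict greater oxidation. As a rough estimate, 10% serum supplies a few tens of micromolar free fatty acids, so the decrease amounts to a few micromolar. At three fatty acids per triglyceride, that corresponds to only one or two micromolar triglyceride, easily lost against the serum background. HepG2 cells also secrete triglyceride poorly, and high glucose supports continued synthesis. I would therefore expect little movement in that pool, which says little about intracellular stores.

My likeliest reading is that selenium-binding protein 1 overexpression raises CPT1A and modestly increases net fatty acid uptake, plausibly to feed oxidation, without measurably changing medium triglyceride. The results fit together. Because malonyl-CoA also regulates CPT1A activity, I would describe them as consistent with increased oxidation, and measure labelled palmitate oxidation if I wanted to claim the flux itself.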